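Why would an antibody find far less protein on a nanoparticle in plasma than in buffer, when the protein hasn't left? Probably a loose layer of plasma proteins gets in its way. The general point is that binding reports available sites, which may be a small share of those present.

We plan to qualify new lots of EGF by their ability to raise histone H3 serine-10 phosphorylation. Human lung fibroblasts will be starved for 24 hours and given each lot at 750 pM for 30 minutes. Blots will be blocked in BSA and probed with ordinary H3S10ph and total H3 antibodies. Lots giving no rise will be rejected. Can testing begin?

Acceptance depends on access to one site, so a hidden product would look like a failed reaction.

| Part | Nanoparticles | Fibroblasts |
|---|---|---|
| Target | Adsorbed protein | Phosphorylated serine 10 |
| Obstacle | Probably plasma proteins | Dimethylated lysine 9 |
| Removable by washing? | Expected to be | No |

Many H3S10ph antibodies fail on dimethylated tails, which can carry all of the detectable EGF response in these cells. Active lots could therefore be rejected. Results are not uniform between labs, so verify this with a trusted lot first.

Because the obstacle is covalent, revise the detection before testing:

- Add an H3K9me2S10ph antibody as the main probe.
- Confirm on 0.5 and 1 µg spots that it binds the dual-mark peptide, but not unmodified, K9me2 or S10ph peptides.
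- Run conventional H3S10ph alongside, normalize each to total H3, and base acceptance on the mark that the trusted lot reproducibly raises.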